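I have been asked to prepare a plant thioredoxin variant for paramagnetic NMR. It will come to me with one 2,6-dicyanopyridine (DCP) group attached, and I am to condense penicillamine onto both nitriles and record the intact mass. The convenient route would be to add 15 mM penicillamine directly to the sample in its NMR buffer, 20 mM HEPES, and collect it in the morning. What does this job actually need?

I need both nitriles converted, and my convenient route combines two things that work against that: little aminothiol and no salt. With cysteine on DCP-tagged GB1, 10 mM overnight converts nothing in salt-free buffer. Adding 300 mM NaCl, which perhaps damps repulsion involving the amino acid's carboxylate, still gets only one nitrile to react. At 0.5 M cysteine with that salt, both react in half an hour.

My thioredoxin might care more or less about salt than GB1 does, but I would be gambling a night on it. The concentrated recipe also goes nearly to completion on ERp29 and maltose binding protein, and it works with penicillamine.

So I will exchange into 50 mM Tris-HCl with 300 mM NaCl and set up 50 µM protein with 0.5 M penicillamine and 10 mM TCEP. I will adjust the mixture to pH 7.5 and give it 30 minutes at 25 °C.

Penicillamine adds 132 Da per nitrile, so my target is +264 Da, where cysteine would give +208 Da. The sample goes back into HEPES only when I see +264 Da.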